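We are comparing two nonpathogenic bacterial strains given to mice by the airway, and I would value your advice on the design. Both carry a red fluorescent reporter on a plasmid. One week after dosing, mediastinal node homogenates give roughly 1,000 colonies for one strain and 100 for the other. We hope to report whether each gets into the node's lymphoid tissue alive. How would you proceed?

Pair your cultures with a count of bacteria in each anatomical compartment of whole stained sections. Even a thousand colonies can come almost entirely from the capsule and attached lymphatics, which washing and trimming are unlikely to clear. That figure rests on narrow evidence, and your images will show how much it matters for these strains.

1. Divide each group into plating and imaging animals, harvested on the same day. Include mice dosed with nonfluorescent bacteria to define background.

2. Dissect generously for imaging, retaining the capsule and neighboring tissue. Hold at 4°C for 24 hours in 4% paraformaldehyde, followed by 24 hours in 30% sucrose. Embed, freeze and take 10 µm longitudinal sections at multiple levels.

3. Let the pilot set your sampling. Expected sightings equal the bacterial load N times the imaged fraction f. At 1% coverage, your sparser strain gives one sighting, with an exp(−N × f) chance, about 37%, of none. Clustering worsens this, so be ready to image those nodes completely.

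4. Mark B-cell zones with B220, T-cell zones with CD3 and nuclei with DAPI, avoiding the reporter's color. Optional CD11c staining can hint at dendritic cell transport but cannot establish it.

5. Capture every chosen section in full at about 40×. Classify all intact bacteria as lying in surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Tabulate counts and the lymphoid fraction per animal. Take the greatest care here, because selected fields cannot give that fraction.

6. Grow recovered bacteria without antibiotic to verify that they kept the reporter. If you confirm identity by antibody, remember that fragments also stain.

For a culture-positive strain confined to the periphery, report drainage without demonstrated entry. For one also seen intact in lymphocyte zones, report support for live delivery, recognizing that an individual fluorescent cell may be dead. Restrict both statements to day seven.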